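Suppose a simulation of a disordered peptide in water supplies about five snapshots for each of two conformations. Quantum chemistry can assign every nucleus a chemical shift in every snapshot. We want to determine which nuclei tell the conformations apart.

A hasty calculation retaining each snapshot's waters could suggest that almost none do. To see why, write a calculated shift as

δ = μ + b + g + w,

where μ is the state's true shift, b is model bias, g is geometric fluctuation, and w comes from the instantaneous water arrangement. Experiments average w away, but snapshots preserve it.

Subtracting state means eliminates a shared b. Independent fluctuations instead add as variances, so separation is approximately

S = |μ_A − μ_B| / √(s_g² + s_w²).

Explicit water reduces amide proton bias, which was already canceling, while enlarging the denominator. Therefore, delete the waters and use a continuum.

Estimate S as the difference in means over the pooled standard deviation. Equally wide Gaussians overlap by under 10% when S exceeds 2 × 1.645 = 3.29. Apply this to all nuclei, since atom type predicts little, and try empirical predictors first, since they can separate states at least as well.

Cancellation may fail when hydrogen bonding changes, and practical support is mixed. Check numerator and denominator under both solvent treatments for a few residues.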